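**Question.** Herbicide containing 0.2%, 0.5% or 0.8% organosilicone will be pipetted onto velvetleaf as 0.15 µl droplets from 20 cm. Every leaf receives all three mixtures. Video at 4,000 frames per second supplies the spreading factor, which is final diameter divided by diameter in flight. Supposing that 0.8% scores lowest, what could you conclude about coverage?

**Model answer.** Differences between leaves are an unlikely explanation, since each leaf receives every mixture. However, the score's divisor is measured on the treated material, and a treatment that moves the divisor moves the score. Similarly, one cell type's share of labelled cells can rise in an injured brain merely because the labelled total falls.

Here the divisor is the airborne diameter. If surfactant enlarges it, the mixture covering most leaf could come last, so no conclusion about coverage follows yet.

Pipetted surfactant droplets can indeed be swollen by air bubbles, and limited evidence suggests that this is commoner at higher concentrations. Inspect the frames before impact. Recover each footprint by multiplying its score by that droplet's own imaged diameter, then rank the mixtures by settled area. If a ratio is required, divide footprint diameter by 0.660 mm, the diameter of 0.15 µl of liquid.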